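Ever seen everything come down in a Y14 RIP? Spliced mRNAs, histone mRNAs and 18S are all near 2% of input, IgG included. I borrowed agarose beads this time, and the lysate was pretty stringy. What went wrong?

Your stringy lysate is the likeliest culprit. Released genomic DNA forms a mesh that traps RNPs and settles with the beads, which would bring everything down equally, even with IgG. I'd tackle these in order:

1. Break up the DNA. Sonicate on ice at low power, starting with three to five 5-second pulses, until the lysate pipettes freely. Alternatively, use RNase-free DNase with magnesium and calcium present. Dilute if still viscous, spin at 16,000 g for 10 minutes at 4°C, and take only the clear supernatant.
2. Wash the agarose more thoroughly. It retains more liquid than magnetic beads, so use five 1 mL washes with 150 to 300 mM NaCl and 0.1% NP-40, changing tubes for the last. Spin at only 500 to 1,000 g to avoid collecting aggregates.
3. Check the borrowed beads. Confirm that they are the right protein A or G resin, block with BSA and yeast tRNA, and preclear the lysate for 30 minutes.

To tell these apart quickly, run IgG pulldowns from one sheared, cleared lysate on both the borrowed and your usual beads, then assay 18S. If both are clean, it was the lysate. If only the agarose is dirty, switch back. Aim for IgG well below 0.1% of input. I'd repeat the experiment, since this much background can't usefully be subtracted.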